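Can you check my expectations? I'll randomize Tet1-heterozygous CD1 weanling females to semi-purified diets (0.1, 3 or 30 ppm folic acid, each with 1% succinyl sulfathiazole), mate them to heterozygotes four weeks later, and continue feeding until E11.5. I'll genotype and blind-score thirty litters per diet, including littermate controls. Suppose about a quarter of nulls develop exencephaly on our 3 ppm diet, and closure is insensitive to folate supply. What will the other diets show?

If closure is insensitive to folate, about a quarter of nulls should develop exencephaly on both the 0.1 and 30 ppm diets, with few or no cases among their wild-type and heterozygous littermates.

Could succinyl sulfathiazole disturb that by affecting closure itself? It is present at 1% in every diet, so any such effect is already included in your 3 ppm figure. To separate the groups, it would have to act differently at different folic acid doses. It is poorly absorbed, and its main relevant action is to reduce the folate supplied by gut bacteria, which on your assumption does not affect closure.

Thirty litters of roughly twelve embryos should provide about 90 nulls per diet, with around 20 to 25 affected. Each estimate will have a 95% margin of roughly nine percentage points, or somewhat more if cases cluster within litters, so small gaps between diets are expected by chance.

The flat response holds: expect roughly 25% exencephaly among nulls on all three diets, with neither worsening on depletion nor rescue by supplementation.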